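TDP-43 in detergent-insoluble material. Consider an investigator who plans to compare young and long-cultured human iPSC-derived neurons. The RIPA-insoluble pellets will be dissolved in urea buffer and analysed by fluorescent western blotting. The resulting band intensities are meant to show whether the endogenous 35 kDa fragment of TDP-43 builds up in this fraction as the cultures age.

Detection must be demonstrated for the fragment itself, because an antibody can display full-length protein well and still overlook a minor species. Proteintech 10782-2-AP does not reliably detect the fragment in cleared lysates of SH-SY5Y cells or iPSC-derived neurons. Abcam ab57105 detects it faintly in SH-SY5Y lysates, but has no established advantage in neurons or insoluble fractions. The evidence is limited, and laboratories differ in their results.

The investigator should therefore test both on the pellets themselves. Duplicate lanes of young, aged and TDP-43 knockdown material are probed with each antibody and examined overexposed. A suitable 35 kDa band diminishes with knockdown, which supports its identity without proving it, and is measurable across the expected change.

Intensities are then taken from unsaturated raw data, corrected for local background and checked for spillover from 43 kDa. The fragment is reported against both a loading control and full-length protein.

If only one antibody qualifies, it should be adopted, and if both qualify, either serves. Otherwise, the fragment should be described as undetected rather than absent.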